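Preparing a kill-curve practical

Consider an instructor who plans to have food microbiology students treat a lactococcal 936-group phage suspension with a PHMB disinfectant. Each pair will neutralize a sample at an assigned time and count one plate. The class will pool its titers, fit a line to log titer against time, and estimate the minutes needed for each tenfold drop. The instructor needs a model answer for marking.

A hastily fitted slope could turn the choice of plates into an apparent killing rate, and penalize students who counted correctly. In this system, titers should be expected to rise and fall among times and dilutions. One unproven explanation is that phages clump, so that several infectious particles register as a single plaque.

The exercise should therefore test the counts before fitting them. Assign one pair to add identical phage inocula to water and to previously neutralized disinfectant. Clearly poorer recovery from the disinfectant requires improved neutralization and a repeat, so rehearse this step beforehand.

Have the other pairs sample treated and water tubes at 2, 10, 20 and 30 minutes. They should plate consecutive tenfold dilutions beyond the first anticipated blank and plot each resulting titer as its own point.

Write the marking scheme with two branches. Consistent titers support a curve of reduction in plaque-forming units, with a slope if it is straight. Where titers rebound or diverge beyond the control's spread, award full marks for omitting the slope and reporting minimum survival, the highest well-supported titer at or after each time.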